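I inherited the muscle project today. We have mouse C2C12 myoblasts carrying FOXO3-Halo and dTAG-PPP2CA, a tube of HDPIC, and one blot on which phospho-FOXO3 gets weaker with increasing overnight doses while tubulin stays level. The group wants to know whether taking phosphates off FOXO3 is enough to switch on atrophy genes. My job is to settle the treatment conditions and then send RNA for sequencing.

Before paying for sequencing, I need to know whether FOXO3 is still there. HDPIC is a chloroalkane, and these Halo-dTAG bridges can deplete their target without detectably removing phosphates. That would give exactly this blot, and I would be sequencing an accidental knockdown. TFEB-Halo behaves that way, fading with no shift, yet PPP2CA handles TFEB quickly through a non-covalent bridge. The reason isn't established, so I can't predict what FOXO3 will do.

First, I need three FOXO3-Halo lines, carrying active phosphatase, the dead H118Q mutant, or just dTAG. The mutant may express weakly, so I'll titrate transduction to even them out.

Second, each line gets the full dose range. I'll divide all the FOXO3 signal, smear included, by tubulin to track amount. Separately, I'll divide phospho-FOXO3 by total FOXO3. A lambda phosphatase lane will show me where the stripped protein runs.

Third comes the decision that everything rests on. I'll believe a shift or a lower phospho-to-total ratio only if it takes both HDPIC and working enzyme. If FOXO3 dwindles in all three lines, the compound is depleting it.

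Fourth, if loss is all I see, I'll keep PPP2CA and rebuild with bromoTAG and dTAG, using non-covalent BDPIC. I'll try 100 nM for two hours. Those conditions are borrowed from TFEB, so the new pairing needs its own dose series and the same three lines.

Fifth, I'll check that the partners co-immunoprecipitate with compound and that a 10- to 100-fold excess of a non-degrading ligand for one tag blocks the effect. I'll also look for recovery one to four hours after BDPIC washout.

Last, I'll repeat this at endogenous FOXO3 levels, allowing for a smaller shift. Localisation and transcription each get their own assay, since reaching the nucleus doesn't guarantee gene induction. The RNA can wait until then.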